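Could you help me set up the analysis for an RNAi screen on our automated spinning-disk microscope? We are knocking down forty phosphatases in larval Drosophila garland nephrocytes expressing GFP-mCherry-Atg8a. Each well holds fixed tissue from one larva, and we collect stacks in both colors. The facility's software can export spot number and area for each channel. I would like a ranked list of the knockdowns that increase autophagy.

Have the software measure mean GFP across each whole cell, and put the dimmest lines at the top of your list. Garland cells appear to consume this reporter so quickly that induction dims them without producing large, countable vesicles. A spot detector could therefore favor blocked cells, where reporter piles up. Leave out mCherry, whose signal is irregular here.

Match driver, temperature and UAS transgene number across crosses. Give every plate a neutral RNAi, Tor RNAi for induction and Atg5 RNAi for blockade, and choose one exposure that keeps all three above background and unsaturated.

Outline cells in a consistent plane, subtract background, and average within each larva using a fixed selection rule. Divide each larval mean by the mean of that plate's neutral larvae. Start with five to ten larvae per line.

Results vary between laboratories, so run a pilot plate to verify that Tor falls below one and Atg5 rises above it. Because cell size and protein synthesis also affect brightness, confirm your leading hits by electron microscopy.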